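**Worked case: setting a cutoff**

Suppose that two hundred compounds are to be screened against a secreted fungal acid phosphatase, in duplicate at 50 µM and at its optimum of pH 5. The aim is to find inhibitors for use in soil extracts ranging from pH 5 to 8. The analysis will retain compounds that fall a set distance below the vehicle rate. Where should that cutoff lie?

The measurements sample one end of the range in which the compounds must work. Where effects vary across a range, no threshold can recover those absent from the sampled point.

Some bacterial acid phosphatases show such variation: a ligand can stimulate at the acidic optimum yet inhibit at pH 8. Evidence is sparse and the cause unknown, so for a fungal enzyme this is only a suspicion. If it applies, a useful inhibitor could score above the vehicle and fail every cutoff.

To find out, assay every compound at both pH 5 and pH 8, using enough enzyme or time for a measurable, linear rate. Quench with alkali if the readout is nitrophenol. Set a separate cutoff from the vehicle scatter at each pH, never average the two scores, and retain compounds that reproducibly pass either.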